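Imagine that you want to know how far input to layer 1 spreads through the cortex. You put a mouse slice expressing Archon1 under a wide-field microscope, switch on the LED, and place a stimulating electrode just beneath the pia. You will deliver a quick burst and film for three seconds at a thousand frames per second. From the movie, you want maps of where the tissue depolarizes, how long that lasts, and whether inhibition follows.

A hasty map could show excitation ending too soon, followed by a broad wave of inhibition that never happened. Why? Because the picture dims without any stimulus. There is at least one slice setup where Archon1 loses four to five percent in three seconds, compared with one or two percent for ArcLightD, chi-VSFP or di-4-ANEPPS. A typical Archon1 burst response is only about two percent, and the edges of your map will be weaker. You may know Archon1 as stable in single cells under a laser, but we don't know that this carries over.

So make a movie with no burst: same field, same light, same three seconds. Write down how bright it starts and how much it loses, absolutely and in percent. Subtract it from your stimulus movie, region by region and frame by frame.

Now make another movie with no burst, and put it through the entire analysis, subtraction included. Any apparent spread in that map shows you your correction error.

Draw your boundary around the regions whose responses stand far above that error. If a faint, slow fringe lies beyond it, put an electrode there before you call it voltage.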